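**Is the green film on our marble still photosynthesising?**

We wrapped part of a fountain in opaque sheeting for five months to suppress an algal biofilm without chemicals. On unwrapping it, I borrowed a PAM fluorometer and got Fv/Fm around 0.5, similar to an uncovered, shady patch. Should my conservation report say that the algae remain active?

**Best answer:** Not yet. After prolonged darkness, algae can retain that ratio without detectable electron transport, because it reflects only potential efficiency. Whether yours have done so needs checking.

Run rapid light curves on both patches. Dark-adapt for ten minutes, then apply nine 20-second steps, rising until the uncovered patch saturates. Calculate transport at each irradiance E as rETR = 0.5 × E × (Fm′ − F)/Fm′.

Write "active" only if transport is measurable, though its absence would not prove death. Without curves, report just that variable fluorescence is still detectable.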